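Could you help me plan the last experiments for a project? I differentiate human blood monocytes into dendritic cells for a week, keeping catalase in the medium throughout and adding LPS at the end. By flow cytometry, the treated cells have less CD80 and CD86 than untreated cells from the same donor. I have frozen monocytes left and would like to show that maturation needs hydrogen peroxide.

First find out which way oxidants moved inside the cells. Days of catalase can lower medium peroxide by about a third while raising the intracellular oxidant signal by half or more, apparently because cells increase production. Your phenotype could reflect excess oxidant.

1. Confirm scavenging in supernatants with Amplex UltraRed and peroxidase.
2. Stain cells from those wells with CellROX, early and at harvest. Subtract each arm's unstained median from its stained median, then divide treated by untreated for each donor.
3. Run the deciding experiment: culture with and without catalase, each with vehicle, the mitochondrial antioxidant MitoQ, or the NADPH oxidase inhibitor DPI. Titrate around 20 nM MitoQ and 10 µM DPI for lower fluorescence with preserved viability.

If suppressing oxidants restores CD86, increased intracellular oxidants are implicated. If it copies or deepens catalase's effect, your idea of oxidant loss gains support. Include inactivated catalase and an endotoxin test.

Evidence for the rise is limited, so let your measurements decide. Call it an oxidant signal, since CellROX is not specific for peroxide.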